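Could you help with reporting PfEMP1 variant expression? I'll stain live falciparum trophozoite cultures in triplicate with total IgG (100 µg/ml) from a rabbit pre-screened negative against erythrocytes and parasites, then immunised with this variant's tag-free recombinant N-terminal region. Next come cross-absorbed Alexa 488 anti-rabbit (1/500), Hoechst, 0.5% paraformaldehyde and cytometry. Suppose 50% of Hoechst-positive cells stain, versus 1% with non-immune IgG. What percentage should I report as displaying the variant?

Hoechst identifies the infected cells, and because you stain them alive and fix afterwards, the antibody reports only what is exposed on their surface. The question is whether a polyclonal preparation might be recognising something there besides your variant.

For that to change the estimate, the IgG would have to bind another surface molecule strongly on a substantial share of infected cells. There is little reason to expect that here. The rabbit had no detectable reactivity to erythrocytes or parasites beforehand, and it was immunised with a defined recombinant region, with no erythrocyte material or tag to raise additional antibodies. PfEMP1 N-terminal regions differ considerably, so surface recognition by such antibodies is usually largely variant-specific. General IgG stickiness and secondary binding are covered by the non-immune control, used at the same concentration, and amount to only 1%. A culture that is half positive is also entirely reasonable, since each parasite generally expresses one var gene and populations switch as they grow.

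Subtracting background gives 50 − 1 = 49%. Allowing for background only among the true negatives gives (50 − 1)/(100 − 1), or 49.5%, a difference too small to matter. Calculate the corrected value for each replicate and give the mean and standard deviation, along with the control value.

Report that **about 49% of infected erythrocytes, roughly half, display the variant on their surface**.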